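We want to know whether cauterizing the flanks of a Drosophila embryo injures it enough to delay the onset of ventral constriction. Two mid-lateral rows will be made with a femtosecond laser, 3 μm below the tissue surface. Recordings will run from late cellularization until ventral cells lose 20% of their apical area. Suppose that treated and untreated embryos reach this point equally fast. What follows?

The treatment creates an attachment that will come under tension, and weak attachments can part. Rows made 2–5 μm deep do detach, whereas rows at the vitelline membrane interface hold throughout invagination. Later movement can therefore be wrongly attributed to tissue that is still restrained.

To mislead, however, release must undermine something that the conclusion assumes. This question concerns injury, and the embryo has received its burns whether or not they stay attached. Recording also ends about six minutes before the main lateral shift begins. We can accept the plain reading: within the precision of the measurement, this cauterization does not delay early constriction.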